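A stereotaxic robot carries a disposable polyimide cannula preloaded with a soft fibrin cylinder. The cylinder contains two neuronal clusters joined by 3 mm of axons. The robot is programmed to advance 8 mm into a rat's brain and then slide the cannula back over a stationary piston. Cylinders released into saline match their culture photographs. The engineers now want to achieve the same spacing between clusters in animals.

**Why does success in saline not settle the matter?**

Saline tests only the release. Brain is a soft solid that can wedge into the advancing cannula and squeeze the cylinder against the piston. The clusters may be driven together before the robot starts unloading.

**How should the procedure change?**

Enclose the loaded cannula in a thin, sterile polymer jacket, heat-sealed at the bottom. Cut the seal back to 0.5 mm beforehand and give it three longitudinal slits for venting and tearing. Tune it in gel. Program a pause at full depth, hold the cannula rigid, and pull the jacket upward until the tip emerges. Only then retract cannula and jacket, keeping the piston still.

**How would the engineers know it worked?**

The approach has little formal testing, so this device needs its own check. They should fix a few brains straight after surgery, then label, clear, and image roughly 2 mm slabs containing the entire track. Both clusters should retain their original separation, with continuous axons between them. Long-term survival needs a separate assessment.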